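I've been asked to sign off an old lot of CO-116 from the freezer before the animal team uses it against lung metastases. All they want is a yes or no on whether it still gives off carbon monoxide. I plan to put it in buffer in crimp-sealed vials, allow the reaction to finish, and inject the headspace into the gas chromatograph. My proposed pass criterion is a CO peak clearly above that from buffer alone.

I should keep that criterion and fail the lot if a working assay shows no rise.

The reason I paused is the animal work. In immunocompetent mice with breast cancer lung metastases, this compound can slow growth without a measurable increase in lung CO at one hour. If I were picking their dose, insisting on an increase could discard a useful one, and I would go by tolerability and tumor response against the CO-depleted product.

But my sample is a fully reacted solution under a seal. It contains no tissue making CO of its own, and no circulation or breathing carries the gas away. I can't sample after the peak has passed, because the CO stays in the vial. Gas release is also the very property I've been asked to confirm.

I'll prepare replicate sample vials and blanks with the same buffer volume, incubate them together, and check the instrument with a CO standard. I'll sign off the lot when its peaks stand clearly above the blanks.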